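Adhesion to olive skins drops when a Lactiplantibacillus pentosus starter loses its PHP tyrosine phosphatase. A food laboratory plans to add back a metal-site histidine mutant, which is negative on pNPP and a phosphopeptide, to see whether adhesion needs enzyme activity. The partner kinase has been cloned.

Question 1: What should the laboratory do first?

Test the mutant on the phosphorylated kinase, alongside wild type and, preferably, a catalytic arginine-to-alanine mutant. Histidine mutants can fail on artificial substrates while still acting on their natural partner.

Question 2: What counts as inactive?

After a long incubation in which wild type works, the immunoblot ratio of phosphotyrosine to total kinase should still match the no-enzyme control.

Question 3: What would restored adhesion mean?

It suggests a noncatalytic role only if the mutant passed that test and the kinase stays hyperphosphorylated in cells. Otherwise, leftover catalysis could explain it.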